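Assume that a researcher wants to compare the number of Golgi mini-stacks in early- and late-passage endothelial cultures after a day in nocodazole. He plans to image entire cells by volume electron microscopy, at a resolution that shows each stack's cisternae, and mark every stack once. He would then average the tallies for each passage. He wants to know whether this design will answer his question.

What step matters most? He must mark each resolved stack separately, including close neighbors, as he already intends.

When would such a tally run low? Nocodazole can leave endothelial mini-stacks paired, so counting fluorescent spots can miss stacks. Results vary between labs, so anyone counting stacks that way should check length against intensity in their own cells and confirm pairs at higher resolution.

Does his design need changing? No. His images distinguish the stacks, so a pair already counts as two. He should compare the tallies directly, without correction.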